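The fluorescent protein mKate2 stays fluorescent in mouse lung through formalin fixation, paraffin embedding and dewaxing. Cells containing it stand clearly above background through Texas Red filters, without antibodies or antigen retrieval. If you assume that processing frees this channel for another stain, you risk counting reporter cells as stained cells. Put other stains in a different channel.

Although called far-red, mKate2 has excitation and emission peaks near 588 and 633 nm, close to those of Alexa Fluor 594 at 590 and 617 nm. Texas Red filters collect both. Ignoring autofluorescence, thresholding gives:

Measured area = stained area + reporter area above threshold − their overlap.

The error is upward, and grows with the area of bright reporter cells outside your target. Raising the threshold cannot separate signals of similar brightness, and masking reporter cells can remove real target, so stain fresh sections if yours already carry both signals.

Anyone adding a fluorescent stain should take reporter-positive and reporter-negative sections through the full protocol, including any retrieval but no antibodies, and image both at the planned exposure and threshold. A channel is usable if neither exceeds the threshold, contains reporter signal if only the positive section does, and needs its autofluorescence addressed if both do.

Match these controls for processing, display settings and any disease or treatment, since injury can change autofluorescence. The first dye to try is Alexa Fluor 647, excited near 640 nm. Alexa Fluor 488 is an alternative where green autofluorescence is low.

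The surviving signal also gives you a workable way to locate cells that contain the reporter, whether or not they are still making it. Dewax, rehydrate through graded alcohols, mount with DAPI alone, and compare with a stain such as periodic acid-Schiff on the adjacent section. This may miss weakly expressing cells.

Survival holds for virally expressed mKate2 in BALB/cJ mouse bronchial epithelium, fixed in 10% neutral buffered formalin, dewaxed with Clear-rite and imaged through Zeiss filter set 45. The protein's pH stability is one possible explanation. Plan for interference in other organs and expression systems too, but check before relying on the signal to find cells there, with other fluorescent proteins, or after prolonged fixation, decalcification or heat retrieval. Alexa Fluor 594 remains appropriate in reporter-free tissue, or where your controls show an empty channel.

By default, reserve the Texas Red channel for mKate2, start with Alexa Fluor 647 for your stain, and set thresholds against reporter-only and reporter-negative sections.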